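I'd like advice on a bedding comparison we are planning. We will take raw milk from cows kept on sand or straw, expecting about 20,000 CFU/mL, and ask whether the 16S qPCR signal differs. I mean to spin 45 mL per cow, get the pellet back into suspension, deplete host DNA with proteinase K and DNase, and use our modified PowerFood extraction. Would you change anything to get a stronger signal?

Your milk enters the centrifuge untreated, so its casein will pack down with the bacteria. The customary remedy is a brief, small dose of EDTA on the pellet, but with raw cow's milk and host depletion, you get a Ct nearly two cycles lower by giving the whole milk ten times as much beforehand.

For both bedding groups, mix each 45 mL with 3.0 mL of 0.5 M EDTA (pH 8.0) plus 2.0 mL TE. Then spin at 13,000 × g for 20 minutes at 4 °C, skim off the fat and continue with your depletion.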